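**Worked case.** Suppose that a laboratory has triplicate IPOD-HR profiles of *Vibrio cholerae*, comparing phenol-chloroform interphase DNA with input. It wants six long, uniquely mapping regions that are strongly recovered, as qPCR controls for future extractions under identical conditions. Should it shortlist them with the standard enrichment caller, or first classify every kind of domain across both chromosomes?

**Solution.** Only one fraction is collected, and anything that separates differently will be underrepresented in it. This misleads when the fraction is taken to describe the whole. A survey of silenced DNA in this species would suffer, because AT-rich regions overlapping H-NS binding often score negative, probably by partitioning elsewhere. Such a survey needs calls of both signs, with troughs confirmed before polymerase subtraction.

Here, however, the laboratory wants only regions that reach the interphase abundantly. Depleted domains may well be present, but none could qualify, so finding them cannot change the selection. Use the standard caller, rank its domains by enrichment over input, and design primers for six that rank highly in all three replicates.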